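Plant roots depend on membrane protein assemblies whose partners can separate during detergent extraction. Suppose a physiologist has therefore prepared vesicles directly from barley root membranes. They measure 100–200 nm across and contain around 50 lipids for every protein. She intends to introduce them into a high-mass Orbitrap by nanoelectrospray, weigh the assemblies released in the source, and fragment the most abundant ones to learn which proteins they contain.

Let the membrane's composition determine the charging additive. Artificial liposomes, with up to 1,000 lipids per protein, suit strong agents such as 0.1% 3-nitrobenzyl alcohol. Membranes with about three may need nothing. The barley vesicles fall between these extremes and call for a mild agent. They are also crowded enough to aggregate, so a glycerol-free liposome formulation risks losing the spray before the roughly 2,000 microscans of a fragment spectrum have accumulated.

The physiologist should deliberately include 5% (v/v) plain glycerol in her final sample, alongside 500 mM ammonium acetate and about 300 μg/mL protein. Glycerol raises charge modestly while protecting the membranes. Suitable initial conditions are a 4–5 μm uncoated emitter, 1.2–1.5 kV, −160 V desolvation, 300 °C and 5 V in the collision cell.

The lipid-ratio rule is plausible but unproven, and the recipe comes from bacterial membranes. She should therefore spray an otherwise identical sample lacking glycerol and compare both the number of resolved assemblies and signal duration. Deeply buried proteins may escape detection either way.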